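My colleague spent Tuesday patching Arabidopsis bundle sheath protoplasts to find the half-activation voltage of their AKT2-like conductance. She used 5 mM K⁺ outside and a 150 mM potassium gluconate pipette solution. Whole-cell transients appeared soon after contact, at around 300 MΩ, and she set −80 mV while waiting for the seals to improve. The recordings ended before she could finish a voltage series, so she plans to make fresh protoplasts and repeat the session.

Waiting near E_K and then blaming the preparation is what most of us would do, but I would change the holding voltage first. In leaf protoplasts that break in ahead of a gigaseal, a negative hold often brings a swelling inward current that ends the recording. Fresh cells could go the same way.

She should dial in a 0 mV command before contact and leave it there while the current shrinks and steadies, which generally takes under ten minutes. Inward current that keeps increasing signals failure. Once the trace is flat, she should check access and input resistance with small steps, because little current at zero does not prove a good seal.

Her one-second test pulses can still reach −160 mV, with 20–30 seconds back at 0 mV after each. The channels remain largely open there, so she should skip leak subtraction and use positive steps to close them. Her midpoint also needs a junction correction.

Support for this hold is limited to one laboratory using protamine-coated pipettes, so she should log drift and cell lifetime.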